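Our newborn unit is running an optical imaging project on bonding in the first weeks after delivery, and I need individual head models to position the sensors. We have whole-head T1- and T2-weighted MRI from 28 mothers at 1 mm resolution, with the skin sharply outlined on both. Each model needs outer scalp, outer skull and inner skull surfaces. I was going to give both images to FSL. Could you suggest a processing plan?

Go ahead with both images. The time to hesitate is when the heads being modelled belong to newborns. There, adding T2 to FSL Betsurf can make the outer scalp considerably less accurate, possibly because a faint T2 edge draws the fit away from a clear T1 edge. Your scans are of the mothers, and both contrasts show the skin well. Betsurf was designed for adult heads like these, and T2 helps it locate the skull boundaries you need.

1. Confirm that each scan covers the scalp and that motion has not distorted the outline.
2. Run `bet T1 output -A2 T2` with your own file names. This registers the T2 to the T1 and calls Betsurf.
3. Overlay the three surfaces on the images in axial, coronal and sagittal views. They should follow the anatomy without crossing one another.
4. Look especially closely at the regions beneath your sensors, and correct any local faults.

You can then mesh the layers and register the sensor positions to the scalp as you normally would.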